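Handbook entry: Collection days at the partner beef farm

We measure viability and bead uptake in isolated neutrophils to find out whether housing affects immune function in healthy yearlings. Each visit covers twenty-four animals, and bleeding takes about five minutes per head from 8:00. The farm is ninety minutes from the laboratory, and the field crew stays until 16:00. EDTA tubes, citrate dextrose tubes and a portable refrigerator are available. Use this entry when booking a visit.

1. Schedule isolation within three hours of each batch's first bleed. Refrigeration in either tube will not prevent apoptosis, and viability often misses 80% by six hours.
2. Subtract travel, packing, handover and a margin to find the bleeding window. Ninety minutes of driving and thirty for the rest leave sixty minutes, enough for twelve animals.
3. Split the herd into two batches with housing groups balanced, so both groups wait equally.
4. Book couriers to collect at 9:00 and 10:00, because waiting for the crew would leave you assaying dying cells.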